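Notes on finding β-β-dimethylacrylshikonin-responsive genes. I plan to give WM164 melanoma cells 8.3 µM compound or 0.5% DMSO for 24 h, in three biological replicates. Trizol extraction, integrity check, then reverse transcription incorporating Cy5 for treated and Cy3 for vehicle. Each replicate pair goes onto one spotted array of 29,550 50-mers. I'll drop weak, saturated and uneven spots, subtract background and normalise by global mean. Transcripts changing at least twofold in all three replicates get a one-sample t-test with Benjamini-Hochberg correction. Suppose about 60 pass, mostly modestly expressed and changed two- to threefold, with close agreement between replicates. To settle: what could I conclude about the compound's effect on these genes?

The step that concerns me is the labelling, because treated RNA always gets Cy5 and vehicle always gets Cy3. Reverse transcriptase incorporates the two dyes with different efficiencies, in a way that depends partly on sequence, and the channels also differ in background and response at low intensity. Each ratio therefore contains the treatment effect plus a dye effect for that probe. Global mean normalisation removes only one overall factor, leaving both intensity-dependent and gene-specific bias.

Could that reach twofold? For most probes it won't, but 60 out of 29,550 is only 0.2%, so the extreme tail would be enough. Modestly expressed transcripts with two- to threefold changes are just where I would expect that tail, even after you drop the weakest spots. Close agreement is no reassurance, since the same bias recurs on every array. The t-test asks whether the log ratio differs from zero, which a consistent dye effect satisfies, and Benjamini-Hochberg correction cannot tell why it differs. Applying the correction only after selecting for twofold changes also makes the stated false discovery rate too optimistic, so test all the probes that pass quality filtering.

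As planned, you could conclude only that these 60 probes give reproducibly unequal Cy5 and Cy3 signals. The compound may well change some of them, but a substantial share could be dye artefacts, and these data cannot say which. I would hybridise each RNA pair again with the dyes reversed, or use four biological replicates with two in each orientation, then apply loess normalisation and fit a dye term. A true response keeps its treated-to-vehicle direction after the swap, whereas an artefact stays with the dye. If the arrays have already been run, treat the list as candidates and confirm them by RT-qPCR before calling them responsive.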